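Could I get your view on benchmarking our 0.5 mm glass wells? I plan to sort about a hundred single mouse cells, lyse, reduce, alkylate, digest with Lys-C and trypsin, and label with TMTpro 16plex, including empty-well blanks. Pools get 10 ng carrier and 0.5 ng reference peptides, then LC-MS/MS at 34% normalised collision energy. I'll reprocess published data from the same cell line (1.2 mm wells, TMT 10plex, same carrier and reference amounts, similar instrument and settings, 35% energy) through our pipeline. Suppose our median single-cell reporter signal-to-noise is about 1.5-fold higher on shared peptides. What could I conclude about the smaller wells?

I can see why smaller wells might help: going from 1.2 to 0.5 mm cuts the floor area almost sixfold, leaving less glass to adsorb one cell's protein. But reporter signal-to-noise reflects recovery multiplied by ion delivery and reporter yield, so I need those other factors to cancel.

The tags are my first concern. TMTpro has a different structure and releases reporters at lower collision energy than TMT 10plex, so 34% and 35% do not guarantee equal yields. Restricting the comparison to shared peptides and using one pipeline cannot remove that difference. The tags would need to contribute 50% to explain everything. I wouldn't assume that much, but a gain of tens of percent is plausible and would account for much of the effect.

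Next I think about the instruments. Similar settings in separate experiments can still deliver different ion counts because of spray quality, peak width, transmission and actual injection times. Those differences can reach 1.5-fold on their own. Empty wells reveal background, but they cannot calibrate sensitivity.

I also wonder about the extra cells in a 16plex pool competing for ions. At roughly 0.1 ng each against a 10 ng carrier, they change the total by only around 5%, so I can dismiss that.

I would conclude that your overall workflow gives about 1.5-fold higher signal-to-noise than the published one, but I couldn't credit that to the wells. I'd first compare the single-cell-to-reference ratio for each shared peptide, because the 0.5 ng reference experiences the same tag chemistry and instrument as its cells. If the reference also rose 1.5-fold, the gain is probably downstream of the wells. If the ratio rose, better recovery is supported, provided the references were prepared and handled equivalently. To settle it, I'd process one cell suspension in both well sizes with TMTpro and combine them in the same pools.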